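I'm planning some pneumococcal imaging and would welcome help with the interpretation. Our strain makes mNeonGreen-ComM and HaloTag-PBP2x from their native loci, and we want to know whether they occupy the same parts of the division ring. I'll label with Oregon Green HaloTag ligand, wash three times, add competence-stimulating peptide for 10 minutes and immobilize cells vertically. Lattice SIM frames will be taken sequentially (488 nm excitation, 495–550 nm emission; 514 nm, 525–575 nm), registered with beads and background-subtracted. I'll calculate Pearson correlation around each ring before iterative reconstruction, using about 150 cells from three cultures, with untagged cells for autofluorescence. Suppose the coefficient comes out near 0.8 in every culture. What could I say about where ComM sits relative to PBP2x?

Your correlation assumes that each channel reports a different protein, so compare the labels first. mNeonGreen excites and emits maximally near 506 and 517 nm, and Oregon Green near 495 and 520 nm. Both are excited well at 488 and 514 nm, and both emit into each of your windows. Sequential acquisition cannot separate them.

Slight leakage would be tolerable, but here each label will appear in the other channel at a strength comparable to its intended signal. You are essentially imaging the sum of the two proteins twice, which could give 0.8 even if they occupied different parts of the ring. Your controls do not cancel this: untagged cells lack both fluorophores, beads correct only position, and every culture shares the same mixing.

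You therefore could not say whether ComM and PBP2x occupy the same parts of the ring from this result. Switch to a well-separated HaloTag ligand, such as JF646 with 640 nm excitation or JF549 with 561 nm, and image each single-labelled strain in both channels under identical conditions. Then compare the correlation around each ring with that obtained after rotating one channel. Unmixing the present pair would be too sensitive to noise to rely on.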